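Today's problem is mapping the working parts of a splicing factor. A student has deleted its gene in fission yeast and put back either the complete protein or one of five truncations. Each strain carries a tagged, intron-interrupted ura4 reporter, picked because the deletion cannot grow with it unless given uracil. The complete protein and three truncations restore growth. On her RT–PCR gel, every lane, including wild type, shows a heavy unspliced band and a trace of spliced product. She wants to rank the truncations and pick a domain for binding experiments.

Look at the wild-type lane, where there is only a trace of spliced RNA. If full activity gives a trace, how would you recognize half activity? This gel cannot rank anything. Nor does growth prove complete rescue, because colonies need less product than a gel does. She could easily dismiss a domain that matters.

Before choosing a domain, she should retune the reporter. She builds branchpoint-to-acceptor spacings of roughly 12, 16, 21 and 30 nucleotides, with no new acceptor in between. She tests each in wild type and the deletion, on gels, blots and plates, including 5-fluoroorotic acid. She wants an intermediate construct with plenty of product in wild type and clearly less in the deletion. The deletion may well grow with it, and that is acceptable, since she keeps the original for plates.

Now she puts that construct into all five truncation strains, running the efficient version as a detection control. She measures spliced RNA by junction-specific quantitative RT–PCR, normalized to another transcript from the reporter plasmid. Those values, checked against blots, give her the ranking.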